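A glance at pig airway cells after many passages in ambient oxygen would suggest that they are ready to differentiate. They grow well and carry the expected markers. Yet when asked to form an airway lining, they almost always detach, for reasons unknown.

Fruit fly testes can mislead too. Cones of actin travel along bundles of developing sperm to separate them. In a mutant, the cones may move normally while many bundles fail to wrap each sperm in its own membrane, as electron microscopy reveals.

Both checks pass because they stop short of the step that fails.

**Exercise**

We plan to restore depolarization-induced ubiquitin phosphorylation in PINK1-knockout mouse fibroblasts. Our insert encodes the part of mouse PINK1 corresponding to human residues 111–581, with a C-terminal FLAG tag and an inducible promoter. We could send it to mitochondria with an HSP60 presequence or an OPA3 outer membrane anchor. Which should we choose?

**Solution**

The anchor's appeal is that it guarantees location. But a visible early requirement can be met while a later one fails. Accumulated kinase is like the airway markers or the moving cones, and phosphorylation is the unfinished job. We could call a line rescued when it isn't.

Choose the presequence. Anchored human PINK1 can be plentiful yet give no detectable ubiquitin or Parkin phosphorylation after depolarization, probably because it bypasses the TOM import complex. The HSP60 fusion activates, provided it keeps the predicted helix beginning at Ile111, so preserve the equivalent mouse boundary.

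Other laboratories report Parkin recruitment by anchored fusions, and failure in mouse cells is only a suspicion. Test your construct beside wild type and a kinase-inactive control, with vehicle or 10 µM CCCP for three hours. Blot separately for mitochondrial PINK1 and phospho-Ser65 ubiquitin, and judge rescue by the latter.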